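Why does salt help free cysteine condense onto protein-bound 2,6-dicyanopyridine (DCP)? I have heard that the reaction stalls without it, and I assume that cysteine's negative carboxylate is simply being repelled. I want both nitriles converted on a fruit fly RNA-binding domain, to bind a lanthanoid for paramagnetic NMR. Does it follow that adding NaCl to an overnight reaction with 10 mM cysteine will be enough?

Adding salt and waiting is the natural approach, but it can leave half the tag unbuilt. The better procedure follows from how the product's mass arises.

Each reacted nitrile adds 104 Da, so n condensations give a gain of 104 × n Da. You need n = 2, or 208 Da.

For GB1 left overnight in 10 mM cysteine, n is zero without salt and one with 300 mM NaCl. Your carboxylate explanation is plausible, although that behaviour does not prove it, and GB1's own surface charge is another candidate. Neither idea lets you predict n for your domain.

Since salt alone falls short, concentration must rise too. With 0.5 M cysteine and 300 mM NaCl, n reaches two in 30 minutes, and ERp29 and maltose binding protein also convert almost fully.

Accordingly, give your domain, at 50 µM, that half-hour treatment at 25 °C in 50 mM Tris-HCl with 10 mM TCEP, adjusted to pH 7.5. Require an intact-mass gain of 208 Da before lowering the salt or adding lanthanoid.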